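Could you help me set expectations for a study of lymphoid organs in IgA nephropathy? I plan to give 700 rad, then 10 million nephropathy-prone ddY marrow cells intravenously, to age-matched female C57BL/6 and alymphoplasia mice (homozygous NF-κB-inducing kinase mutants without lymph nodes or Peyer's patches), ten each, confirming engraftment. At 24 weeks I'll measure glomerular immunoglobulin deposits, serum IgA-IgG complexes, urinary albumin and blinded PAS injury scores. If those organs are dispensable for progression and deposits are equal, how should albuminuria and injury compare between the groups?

Let's trace the path from marrow to injury. Both groups get the same donor cells, but their stroma and resident kidney cells remain host-derived, so we should ask whether the mutant kidney could respond less to the same deposit.

NF-κB-inducing kinase mainly drives the noncanonical pathway, downstream of receptors such as the lymphotoxin-β receptor. Mesangial responses to immune complexes rely largely on canonical NF-κB, MAP kinases and complement, which remain available, and infiltrating leukocytes will mostly be donor-derived with normal kinase. To separate our groups, the mutation would have to remove a substantial part of the glomerular response despite those routes. Some dampening is plausible, particularly of tubulointerstitial inflammation, but major glomerular protection is less likely.

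We should also remember that these mice have disorganized splenic and thymic stroma, which marrow won't repair. That could reduce IgG responses and complex formation, leaving equal IgA deposits that are less damaging. Your measurements address this, provided we take equal deposits to mean IgG as well as IgA.

So, if those organs are dispensable and deposits match, we should expect comparable albuminuria and PAS injury scores at 24 weeks, assuming similar donor chimerism and measurable disease in the C57BL/6 recipients. Markedly milder disease in the mutants would count against that expectation. If it came with fewer IgA-IgG complexes, we would favour a lymphoid explanation, though not specifically nodes or patches. If complexes and deposits both matched, we would then test the kidney's own responsiveness.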